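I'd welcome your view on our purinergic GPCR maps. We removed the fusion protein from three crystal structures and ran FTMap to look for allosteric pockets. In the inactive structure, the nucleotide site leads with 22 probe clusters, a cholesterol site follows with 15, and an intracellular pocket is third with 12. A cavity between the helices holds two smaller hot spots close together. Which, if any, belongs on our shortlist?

Keep the intracellular pocket, because it ranks in that structure's top three. The familiar 16-cluster requirement would lose it, but that comes from soluble proteins, and GPCR allosteric sites scoring 12 or fewer can bind potent ligands. For the interhelical cavity, add its two counts if the centers are within roughly 5 Å, and keep it if that lifts it to third or better, though such merging is only lightly tested. Run FTSite too, and include its three leading sites. Accept a pass in any structure, then test those candidates experimentally.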